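A measurement that needs two things to happen will undercount the first whenever the second fails. Consider ranking E. coli strains for capsule production by the sliminess of their colonies. Slime probably reflects polymer that is both made and shed, so a heavy producer that keeps its coat attached looks modest. Scoring more plates merely repeats the error, and the polymer must be assayed directly.

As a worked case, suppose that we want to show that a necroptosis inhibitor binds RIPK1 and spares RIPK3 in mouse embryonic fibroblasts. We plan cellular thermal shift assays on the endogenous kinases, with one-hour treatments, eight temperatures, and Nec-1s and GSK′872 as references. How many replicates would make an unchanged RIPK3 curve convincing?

This readout also needs two things: the compound must bind, and binding must keep more protein soluble on heating. These correspond to making and shedding polymer, although the mechanisms are unrelated. If stabilization fails, replication only makes a dual inhibitor look consistently selective.

For RIPK3 the gap is real, though unexplained. GSK′872 binds and inhibits the purified kinase, yet even at 20 µM its cellular curve overlaps vehicle. No replicate count validates a negative without a responding control.

Keep the cellular assay for RIPK1, and spend the RIPK3 replicates on recombinant mouse kinase domain. Melt 6–12 µg in 25 µl with SYPRO Orange, diluting the compound threefold from 30 µM and including 30 µM GSK′872. Then measure kinase activity, with 1 µM GSK′872 defining full inhibition. The domain is probably spared if the reference shifts and inhibits it while the candidate does neither.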